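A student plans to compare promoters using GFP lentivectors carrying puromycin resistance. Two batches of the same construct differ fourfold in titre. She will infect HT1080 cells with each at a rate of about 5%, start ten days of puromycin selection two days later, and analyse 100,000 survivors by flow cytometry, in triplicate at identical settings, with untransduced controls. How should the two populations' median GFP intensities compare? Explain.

A lentivector integrates into the host genome, and a transduced cell's GFP brightness depends on the promoter, the integration site and the number of copies. Titre determines how much stock is needed to infect a given fraction of cells, but does not alter expression from an integrated copy. To reach 5% with both batches, she will simply use about four times as much of the weaker one.

Copy number would affect the comparison if many cells carried several integrations, particularly if that proportion differed between batches. Integrations follow an approximately Poisson distribution, so 5% infection corresponds to a mean of about 0.051 per cell. Roughly 97.5% of infected cells therefore carry one copy, and only 2.5% carry more. Uneven susceptibility could raise that a little, but such a small minority barely shifts a median, and both populations share it. One copy normally confers puromycin resistance, so ordinary selection will not greatly enrich cells with several.

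Selection removes the uninfected cells, and twelve days of growth dilutes away unintegrated vector and any GFP carried over in the stocks. Each surviving pool contains many independent integration sites, so position effects broaden both distributions similarly.

The two median GFP intensities should therefore be essentially the same, within replicate variation. Both populations consist almost entirely of cells with one copy of the same construct, and the fourfold difference in titre will not appear as a difference in brightness.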